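Young liver flukes that resume growing after a week of strong hydroxyurea look recovered. Yet their dividing cells, supposedly just paused, remain scarce and may be dead. Similarly, deleting an inhibitory receptor subunit excites adult mouse hypothalamic neurons but can kill them within weeks, probably through overexcitation. Obesity credited to altered signalling may then reflect a lesion. Both treatments risk destroying cells they were meant to adjust.

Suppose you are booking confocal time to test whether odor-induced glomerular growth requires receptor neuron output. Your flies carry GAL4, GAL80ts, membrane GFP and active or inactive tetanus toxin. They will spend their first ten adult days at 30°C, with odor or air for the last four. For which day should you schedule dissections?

The date depends on how long the measured cells can bear their treatment, since injury builds with strength and time. Here toxin replaces the drug or deletion, and the axons are at risk. Damage would probably shrink the glomerulus, falsely suggesting that growth requires output. Inactive toxin causes neither silence nor injury, so cannot separate them.

Tetanus toxin harms these axons, especially in young adults and at high expression. Treat warmth as a dose, and provisionally book day 12.

1. Rear at 17°C and hold adults there about eight days.
2. Induce both genotypes at 27.5°C for four days, giving odor or air meanwhile.
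3. Confirm the block by imaging projection neuron responses.
4. Because damage may persist, score axons blind for beading, fragmentation and loss before measuring volumes.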